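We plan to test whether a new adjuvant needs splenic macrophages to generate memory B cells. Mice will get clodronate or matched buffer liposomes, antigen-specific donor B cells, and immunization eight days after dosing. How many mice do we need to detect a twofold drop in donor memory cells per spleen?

Best answer: Most people would worry about the lipid acting as an adjuvant, but your matched liposomes cover that. I'd ask what else could produce your twofold drop. A with-and-without comparison bundles together everything a reagent does. Fucoidan, used to block a particle uptake receptor, can also boost uptake for unknown reasons, masking the receptor's contribution.

Your error would run the other way. Clodronate can leave far fewer splenic B cells overall, despite an eight-day wait. Halve that pool and memory counts may halve with priming intact. More mice would only make a false macrophage requirement more convincing.

The loss is unexplained and not every lab sees it, so run a pilot with counting beads. Include unimmunized recipients of both treatments to check that donor numbers follow the pool. If they fall together, divide donor memory cells by total B cells in each spleen, and calculate group size from the variance of the logged ratios. Report the overall B cell loss as its own result.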